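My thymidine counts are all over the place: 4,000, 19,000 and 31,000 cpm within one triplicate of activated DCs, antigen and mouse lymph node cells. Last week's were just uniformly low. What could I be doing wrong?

My first suspect is the harvest. An eightfold spread within a triplicate is usually technical, and blocked harvester pins or poor suction could give both patchy and uniformly low counts. See whether the low wells share positions across plates, check that every well empties, and flush the head. Dry the filter completely, then check for even scintillant coverage and alignment in the counter.

Next comes uneven delivery of cells or label. Activated DCs clump, stick and settle, so resuspend every row or two. Add thymidine in 20 to 25 µl, at 0.5 to 1 µCi per well, because tiny volumes are easily missed. Fill the outer wells with PBS to limit evaporation.

The cultures could also be at fault. If the mice are neither immunised nor TCR transgenic, responders will be rare enough to give low, erratic counts. Conversely, a strong response can exhaust the medium before you pulse, leaving yellow wells that count poorly. Try 200,000 primed lymph node cells, or 50,000 to 100,000 transgenic ones, with 10,000 washed DCs in round-bottom wells. Pulse at 48 or 72 hours for about 16 hours. Titrate the DCs too, since too many activated ones can suppress proliferation.

To separate these, label a dividing cell line or Con A blasts in one tube, dispense equal aliquots across a plate and harvest straight away. Scatter there points to harvesting or counting. If counts are even but low, check the counter's tritium settings and the thymidine's age and dilution. If they're high and tight, look to your plating and cultures.

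Next run, include Con A wells at about 2 µg/ml and look at every triplicate before pulsing: similar blast clusters followed by very different counts put the fault at the pulse or later. If it persists, CFSE dilution will show division and survival directly.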